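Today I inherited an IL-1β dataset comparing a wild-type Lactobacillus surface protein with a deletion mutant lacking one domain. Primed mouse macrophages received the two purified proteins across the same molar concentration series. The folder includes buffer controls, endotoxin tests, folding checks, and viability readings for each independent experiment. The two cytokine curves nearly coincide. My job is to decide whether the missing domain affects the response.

The usual approach is to compare release at equal input, and its flaw in infection experiments is that equal input can produce unequal intracellular doses. Macrophages may ingest more of a mutant bacterium, particularly after opsonization, concealing weaker stimulation. With whole bacteria, I would measure uptake with and without opsonization and require a verified block or matched loads before blaming ingestion.

These wells received purified proteins, however. There is no bacterial load to differ, and molar concentration is the appropriate dose. I can compare the curves directly.

I will first review the endotoxin, folding, and viability records. Then I will plot IL-1β above the buffer control against concentration and estimate the difference between proteins, with a confidence interval, pairing them within each independent experiment. I will concentrate on the rising portion of the curves, since a shared plateau says little about potency.

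If they agree there, I will write that removing the domain had no detectable effect on this protein's IL-1β induction over the tested range.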